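Dear colleague,

Whatever you collect at the end of an experiment may have arrived by several routes, and crediting it all to one exaggerates that route.

Microbiologists face this when feeding digested foods to stool bacteria. Some acids come in with the food, surviving dialysis for reasons unknown. A water control has none of that input, so the bacteria appear more productive than they are. Each culture needs its own starting measurement, since the unwanted share belongs to the individual sample.

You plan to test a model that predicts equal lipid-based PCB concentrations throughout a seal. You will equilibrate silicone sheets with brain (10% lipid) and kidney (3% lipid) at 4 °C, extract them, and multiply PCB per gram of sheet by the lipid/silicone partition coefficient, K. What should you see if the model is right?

Your extract also has two routes into it, and counting them as one will give too much. Besides PCBs dissolved in silicone, it contains those in lipid that the sheet absorbed. Like the food's acids, these are missing from a clean blank. You could reject a sound model.

Expect brain to read about 7% high and kidney about 14% high. No analogy would tell you that order: sheets gain roughly 0.3% in brain and 0.6% in kidney, although kidney is leaner. The evidence is slight and individual seals may reverse it, but allow for twofold differences or more.

Your intruder enters during exposure, so a starting measurement alone won't do. Weigh each dry sheet on a microbalance, and again after exposure, wiping, a brief water rinse and drying. Using its own fractional gain, f, divide its concentration by (1 + Kf) before multiplying by K. Take K as 23 only where you lack a compound-specific value.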